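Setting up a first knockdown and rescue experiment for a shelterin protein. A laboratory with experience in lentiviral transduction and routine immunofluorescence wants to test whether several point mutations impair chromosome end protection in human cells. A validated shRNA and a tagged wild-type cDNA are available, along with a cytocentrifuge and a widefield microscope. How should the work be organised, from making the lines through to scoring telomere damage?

Put the rescue constructs in first, then knock down, so cells are never unprotected while you make the lines. Introduce four to six silent changes into the shRNA target site (unnecessary if it targets a UTR absent from your cDNA), and build every mutant on that backbone. HT1080 cells are convenient, while hTERT RPE-1 suits checkpoint studies.

Transduce at an MOI near 0.3, select pools, then add the shRNA under a second marker. Include control shRNA, knockdown plus empty vector, and wild-type rescue. Confirm depletion and matched expression by western blot, and telomeric localisation by tag staining. Pilot those three controls before adding mutants.

Harvest five to seven days after knockdown. Give 20 to 100 ng/ml colcemid for 1 to 2 h, since long arrests themselves deprotect telomeres. Swell hypotonically, cytospin, fix in 4% formaldehyde, permeabilise and stain for γH2AX. Refix before telomere PNA FISH so the antibodies survive denaturation. These flat preparations image well by widefield.

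Score positive ends blind in 30 to 50 spreads per condition across three independent transductions, using transductions as your replicates. Count fusions on separate methanol/acetic acid spreads.

Fix untreated coverslips at each harvest and score interphase 53BP1 at telomeres in about 50 nuclei from every line. Severe mutants may stop dividing, and some TRF2 mutants appear to lose protection during even a short arrest. Raised metaphase counts with normal interphase counts suggest a mitotic defect, provided knockdown alone raises interphase foci and wild type suppresses them.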